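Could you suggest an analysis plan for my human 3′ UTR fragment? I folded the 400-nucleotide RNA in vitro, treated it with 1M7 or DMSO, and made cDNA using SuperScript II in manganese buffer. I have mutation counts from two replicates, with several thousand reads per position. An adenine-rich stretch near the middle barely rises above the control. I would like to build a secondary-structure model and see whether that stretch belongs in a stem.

Use the standard SHAPE-MaP analysis, with all four bases normalized together and the adenines kept as folding constraints. Weak adenine signal needs special caution when NAI adducts are read as mutations by TGIRT-III, because adenine can be the poorest responder with that combination. You used 1M7 and manganese-based SuperScript II, with which flexible adenines normally respond well.

First, keep positions with at least 1,000 reads in both libraries, and mask any with high background. Subtract the DMSO mutation rate from the treated rate at each position, and confirm that the replicates agree. Next, apply your usual normalization and supply the whole profile to the folding program. Finally, inspect the pairing probabilities for your stretch and see whether its proposed partner is also unreactive.

Reproducibly low reactivity across the stretch is ordinary evidence that it is constrained. A stem is a reasonable interpretation if a suitable partner exists, although tertiary contacts can also lower reactivity. Dropping the adenines would only discard useful information.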